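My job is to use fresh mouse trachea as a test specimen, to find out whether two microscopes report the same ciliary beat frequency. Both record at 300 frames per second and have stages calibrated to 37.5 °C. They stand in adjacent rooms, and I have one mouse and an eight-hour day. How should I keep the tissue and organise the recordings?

Undersampling is no concern, since 300 frames per second comfortably resolves these cilia. But I'm proposing to use something alive as a fixed standard. If a standard changes between measurements, the instruments get blamed for the difference.

With one microscope used in the morning and the other six hours later, the second would seem to read roughly a third high in a glucose bath. In salts alone it would seem to read low. I might recalibrate a perfectly good instrument.

I'll dissect and hold the trachea in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. This sustains frequency for twelve hours with no added calcium, magnesium or buffer, although it allows that rise, whose cause is unknown. I'll film the same region on both microscopes minutes apart, letting the temperature settle each time and alternating which goes first. Only differences within those closely timed pairs will count as instrument disagreement.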